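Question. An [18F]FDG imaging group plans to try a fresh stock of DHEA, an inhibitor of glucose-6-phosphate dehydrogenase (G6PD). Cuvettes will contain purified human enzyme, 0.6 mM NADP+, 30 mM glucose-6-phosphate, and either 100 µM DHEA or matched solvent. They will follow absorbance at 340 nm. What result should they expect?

Model answer. We are predicting an outcome from a drug's reputation as an inhibitor. That can fail when an analogue replaces the substrate on which the reputation was earned, perhaps because inhibition depends on the substrate, or because cells alter supply and removal. Thus DHEA can raise FDG's oxidised products in cells, although G6PD knockdown lowers them. Laboratories differ on this, so work with the tracer needs its own check, using FDG-6-phosphate assays and knockdowns.

Each explanation, however, requires a different substrate or a living cell. These cuvettes hold purified enzyme and its natural substrate, the very reaction that DHEA is known to inhibit.

NADPH should therefore form more slowly with the drug. Run the assay as planned, compare initial slopes, and expect a much shallower rise with DHEA.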